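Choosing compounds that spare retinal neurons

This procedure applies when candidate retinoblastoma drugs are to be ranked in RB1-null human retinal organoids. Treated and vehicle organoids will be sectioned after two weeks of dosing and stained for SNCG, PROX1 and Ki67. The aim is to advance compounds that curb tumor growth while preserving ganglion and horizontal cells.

1. Include a cone marker and nuclear stain on every section. Proliferating cone precursors here express SNCG and PROX1, so killing them can resemble neuronal toxicity.
2. Confirm that the marker labels tumor-like cells and spares wild-type ganglion and horizontal cells, because this correction is unvalidated. Try RXRγ, then CRX or OTX2.
3. Read it within each SNCG+ or PROX1+ cell, tallying cone-positive cells separately. Only cone-negative cells are candidate neurons.
4. Rank neuronal preservation by candidates per organoid, since percentages shift as tumors shrink.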